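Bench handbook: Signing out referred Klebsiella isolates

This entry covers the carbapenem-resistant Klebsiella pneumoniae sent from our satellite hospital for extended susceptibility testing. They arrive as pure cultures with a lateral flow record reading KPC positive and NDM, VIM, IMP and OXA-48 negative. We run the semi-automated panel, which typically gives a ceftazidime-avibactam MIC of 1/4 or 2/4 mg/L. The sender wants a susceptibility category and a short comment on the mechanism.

A hurried warning that the susceptible result may be unreliable would steer clinicians away from a useful drug. That concern arises when susceptibility is the only evidence against a metallo-β-lactamase, because some producers test susceptible at the zinc levels of standard media. These isolates have already tested negative for NDM, VIM and IMP directly, and KPC explains their profile, so sign them out normally.

1. Match the identifiers on the culture and the referral record, because the comment must describe the isolate you tested.
2. Review the purity plate and routine controls, since a mixed culture or failed run invalidates any MIC.
3. Report ceftazidime-avibactam as susceptible at 8/4 mg/L or below. Avibactam inhibits KPC, so the enzyme and phenotype agree.
4. Enter the comment "KPC detected; NDM, VIM, IMP and OXA-48 not detected", which tells the reader exactly what was sought.
5. Release the report and notify infection control as usual. There is no discrepancy for EDTA testing or added zinc to resolve, and either would delay the result.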